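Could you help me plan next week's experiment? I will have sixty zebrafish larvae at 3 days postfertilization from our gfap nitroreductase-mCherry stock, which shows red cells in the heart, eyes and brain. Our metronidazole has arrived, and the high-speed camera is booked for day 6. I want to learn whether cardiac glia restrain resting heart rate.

Inject the drug into the caudal vein, because bathing would also damage brain glia and confound heart rate. The heart receives the bolus early, so whole-body dilution can understate its exposure, while nervous tissue may receive too little for ablation. Pilot injections over days 3 to 5 against vehicle, choosing the lowest effective exposure. On day 6, calculate 1 − treated mean / vehicle mean for background-subtracted cardiac and retinal mCherry. Expect cardiac loss with little retinal change. Evidence for sparing is limited, so examine the brain too.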